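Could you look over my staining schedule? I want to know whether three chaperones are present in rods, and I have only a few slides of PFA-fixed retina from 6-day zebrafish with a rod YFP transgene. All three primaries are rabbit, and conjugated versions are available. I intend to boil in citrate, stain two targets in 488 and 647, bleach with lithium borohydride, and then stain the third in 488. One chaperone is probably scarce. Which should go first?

Two of your targets share a channel with the YFP in the very cells you care about. Boiling can abolish GFP, but YFP can come through both citrate and borohydride still bright. Your rods could then look positive for both chaperones without containing either. I would proceed this way.

1. Image an unstained transgenic section at your intended staining exposure. Give it 20 minutes at about 100°C in 10 mM sodium citrate, pH 6, and image again, then repeat after your bleach. Treat a non-transgenic sibling identically to show autofluorescence. Other labs report mixed outcomes, so your line needs this check.

2. Unless the rods drop to sibling background, leave 488 free of antibodies in every round. This is the change that matters most, and it gives you a rod marker. Run three rounds in far-red.

3. Stain the scarce chaperone first, with an Alexa Fluor 647 secondary and DAPI. Carry a section from the YFP line through all rounds without primaries. A wild-type control would miss surviving reporter.

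4. After imaging, apply lithium borohydride at 1–2 mg/ml for 30 minutes under white light. Image again before restaining, because 647 may only be reduced, and leftovers would be credited to the next target. Test each dye separately. If you bring in Alexa Fluor 555, expect it to resist this bleach, and try citrate at 60°C for 20–30 minutes.

5. Use directly conjugated primaries for rounds two and three, since another anti-rabbit secondary would find the earlier antibody. Put the hardest label to remove last.

6. Align the rounds on DAPI, which persists.

Call a chaperone present in rods only when its far-red signal lies within them and disappears without the primary. If you must use a 488 dye, do that stain on non-transgenic siblings.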